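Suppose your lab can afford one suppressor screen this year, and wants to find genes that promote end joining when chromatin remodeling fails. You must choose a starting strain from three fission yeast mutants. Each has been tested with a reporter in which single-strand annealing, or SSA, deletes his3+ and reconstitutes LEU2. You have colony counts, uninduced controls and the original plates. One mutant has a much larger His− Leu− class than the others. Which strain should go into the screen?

Your choice depends on what is in those colonies' DNA. It is tempting to take the biggest double-negative class as the most end joining. Yet cells can complete SSA and still fail on a leucine-free replica. We don't know why, although delayed growth and silencing are candidates. If that explains the class, you could spend a year screening for better marker expression.

So begin by calling these colonies unassigned. Go back to the nonselective plates, take at least ten to twenty from each strain, and sequence across the reporter. Include the parent and a Leu+ clone. Complete LEU2 with the middle segment deleted is SSA. You may say end joining when you have read such a junction. A blank PCR remains unresolved.

Now redo the ranking. For each strain, multiply the double-negative count by f, the fraction tested that carried SSA. Add the His− Leu+ count, divide by all colonies, and correct for uninduced background. Put a binomial interval on f. With only ten clones, even unanimous results leave room for nearly a third of the class to be something else, so close rankings need more sequencing.

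Next, ask whether annealing is merely late. Use qPCR across the break, against an uncut locus, to follow cutting over time. Follow the rebuilt junction too, scaling each strain to its own late value, say 24 hours. Look at both curves together, because a slow cutter makes late product even after scaling. You can also give confirmed SSA clones longer on fresh leucine-free plates, where recovery points to a lag or reversible silencing.

Finally, tabulate survival, timing and junctions separately, and choose a strain with demonstrated end joining. Poor survival with late, normal products argues for inefficient SSA. This warning rests on little data from one reporter, so sequencing may vindicate your first choice. It may also disqualify all three.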